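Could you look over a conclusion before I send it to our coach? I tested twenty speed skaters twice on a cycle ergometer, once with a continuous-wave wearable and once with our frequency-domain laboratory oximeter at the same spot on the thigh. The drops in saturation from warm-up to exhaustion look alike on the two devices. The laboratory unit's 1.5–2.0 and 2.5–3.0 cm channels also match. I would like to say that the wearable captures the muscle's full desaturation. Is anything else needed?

Bring the skaters back and measure adipose thickness at that spot, including in the leanest. For each device and channel, plot the warm-up-to-exhaustion drop against thickness, fit drop = a + b × thickness, and give b with its confidence interval. Smaller drops under thicker fat point to dilution, provided sex or fitness does not explain them.

Your matching results leave this open because every channel looks through the same fat. Taking slopes across distance removes most of the effect of pigment, but millimetres of fat contribute their own, steadier saturation on either instrument.

Next, add oxygenated and deoxygenated hemoglobin to get HbT for each laboratory channel, and compute 100 × (HbT_long − HbT_short)/HbT_short. An excess in the long channel suggests blood-rich muscle beneath a blood-poor layer.

For now, tell the coach that the devices agree and that fat's contribution is unknown. If b is negative, say that the drops are probably attenuated and allow for thickness when comparing skaters. A flat line in so small a squad settles little, and the evidence is too slight to supply a correction factor.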